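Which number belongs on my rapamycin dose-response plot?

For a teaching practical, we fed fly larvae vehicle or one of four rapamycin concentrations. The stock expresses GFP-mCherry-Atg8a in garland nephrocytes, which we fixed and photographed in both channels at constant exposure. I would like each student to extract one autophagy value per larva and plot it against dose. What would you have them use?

Have them plot each larva's mean background-subtracted, whole-cell GFP divided by the vehicle group's mean. A falling curve suggests rising autophagy. Garland cells seem to consume this reporter too fast to leave large countable autophagosomes or a trustworthy red signal, so spot counts could reverse the trend. Labs have had mixed results with this approach, so check before class that Tor RNAi dims your cells and Atg5 RNAi brightens them. Because rapamycin also affects protein synthesis, confirm that it leaves plain GFP under the same driver unchanged.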